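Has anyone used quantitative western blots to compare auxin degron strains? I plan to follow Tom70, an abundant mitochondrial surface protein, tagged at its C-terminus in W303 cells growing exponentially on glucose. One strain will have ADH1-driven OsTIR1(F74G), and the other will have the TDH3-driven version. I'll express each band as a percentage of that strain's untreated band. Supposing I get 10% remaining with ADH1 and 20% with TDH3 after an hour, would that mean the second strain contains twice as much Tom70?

**Best answer:** Setting each strain's untreated band to 100% is the usual approach, but it hides any difference in the starting amounts. Stronger receptor expression can increase degradation before auxin is added. If your TDH3 strain began with half as much Tom70, its 20% would be exactly the same amount as the other strain's 10%.

It would be no surprise for TDH3 to bring no improvement. For abundant targets under your conditions, ADH1 already makes the receptor non-limiting, and that holds whether you measure bands or fluorescence. Some targets do retain a larger fraction with TDH3, though the reason is unsettled.

Here is how to find out what your percentages mean.

1. Grow both strains alongside one with the same tagged Tom70 and no receptor.

2. Collect samples at 0, 30, 60 and 120 minutes after induction. Run the samples you want to compare on the same blot, within the linear range of detection.

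3. Subtract local background from each band and correct for loading with a total-protein stain.

4. Divide each corrected value by the corresponding no-receptor value. One minus the time-zero result is the basal loss.

5. Compare the endpoints on this shared scale. More Tom70 with TDH3 is a real penalty. Equal amounts from a lower start mean that TDH3 only adds basal loss. Less Tom70 suggests limiting receptor only if the fractional drop, 1 − end/start, is also larger, and your supposed drops of 80% with TDH3 and 90% with ADH1 would not meet that test.

For routine work, use one integrated receptor copy under the shortened ADH1 promoter (about 700 bp). With a C-terminal mIAA7-mNeonGreen tag and 0.5 µM adamantyl-auxin, it removes about 90% of proteins such as Vph1 in 30 minutes. Stay with ADH1 unless the shared scale shows that TDH3 leaves less Tom70 at your sampling time with acceptable basal loss.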